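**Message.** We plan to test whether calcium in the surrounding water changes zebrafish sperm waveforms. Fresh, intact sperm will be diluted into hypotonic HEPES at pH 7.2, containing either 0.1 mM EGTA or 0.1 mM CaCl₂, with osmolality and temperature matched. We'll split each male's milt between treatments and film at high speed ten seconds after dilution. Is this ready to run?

**Reply.** Whenever two groups get the same medium, I ask whether some ingredient is dosed to suit only one. Bacterial mutants can seem to have lost indole's protection against antibiotics when they simply need a different amount from their parent strain.

With zebrafish sperm, the troublesome ingredient is ATP. Once membranes are removed, the experimenter sets its concentration, and 150–200 µM can permit beating in EGTA yet prevent it in 0.1 mM calcium, making calcium alone look responsible.

That error requires an ATP level imposed from outside. Your cells keep their membranes and supply their own, so there is no dose for you to misjudge. Whatever their internal ATP does belongs to the response you want to measure. Go ahead with the two media as planned.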